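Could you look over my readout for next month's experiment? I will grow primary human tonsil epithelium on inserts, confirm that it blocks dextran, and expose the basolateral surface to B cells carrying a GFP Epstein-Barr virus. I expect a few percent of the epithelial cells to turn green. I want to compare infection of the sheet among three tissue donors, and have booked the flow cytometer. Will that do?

Go ahead with flow cytometry. Gate on live single cells, exclude CD45-positive donor B cells, and set the GFP threshold with an unexposed insert. Bulk counts can mislead after apical exposure of tonsil cultures, when the rare positives can be lying on top of the monolayer. Your exposure is basolateral, and with that route imaging places the positives within the sheet, so the cytometer measures the population you care about. Harvest all three sets at the same interval and compare the percentage of epithelial cells that are green.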